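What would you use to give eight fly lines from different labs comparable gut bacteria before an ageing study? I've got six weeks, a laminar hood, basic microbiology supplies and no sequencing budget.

I'd bleach embryos from all eight lines and give them the same bacterial inoculum. A defined mix of Acetobacter pomorum and Lactiplantibacillus plantarum, requested from a fly microbiome lab, is easy to monitor by plating.

Collect embryos overnight, treat for two to three minutes in roughly 2.5% sodium hypochlorite, and rinse three times in sterile water. In the hood, transfer 30 to 50 into each vial of autoclaved food. Grow the bacteria separately in MRS at 30°C, shaking only the Acetobacter. Wash in PBS, mix equally, and add 50 microlitres at about 100 million cells per ml. Leave some vials uninoculated to check sterility.

Allow two weeks for preparation and four for two generations on identical food. Then plate homogenates of surface-sterilised adults on MRS to compare loads. Acetobacter usually forms smaller tan colonies and L. plantarum larger, opaque cream ones. Recheck during ageing, since genotypes can support different loads.

If you can't get the strains, isolate both colony types from one stock on MRS and share those cultures. Don't share faeces from untested flies, which can reintroduce Nora virus, a common, easily missed infection that can shorten lifespan. Flip cleaned lines separately from the originals and, if you can borrow a machine, test for Nora by RT-qPCR before bleaching, afterwards and in aged flies.

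Bleaching leaves Wolbachia intact, so ask each lab about its status now. Clearing it with tetracycline and allowing recovery would overrun your six weeks.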